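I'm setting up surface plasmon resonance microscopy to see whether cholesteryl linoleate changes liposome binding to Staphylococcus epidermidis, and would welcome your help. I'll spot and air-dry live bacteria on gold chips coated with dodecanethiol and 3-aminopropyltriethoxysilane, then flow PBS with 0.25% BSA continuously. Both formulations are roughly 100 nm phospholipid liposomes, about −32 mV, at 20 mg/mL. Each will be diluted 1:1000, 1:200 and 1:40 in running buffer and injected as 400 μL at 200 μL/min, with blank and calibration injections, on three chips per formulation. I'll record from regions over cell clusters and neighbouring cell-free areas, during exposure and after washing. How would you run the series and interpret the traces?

Let's start with what reaches the chip: 20, 100 and 500 µg/mL of liposomes, each for two minutes. At the top dose, we can roughly estimate a bulk refractive index shift approaching 0.0001, enough to resemble weak binding. However, it appears in the cell-free regions too and vanishes on washing. Cells exclude some liquid from the sensing field, so we can use the calibration injection to scale that correction for each region.

Could liposomes stick to the coating instead? Amines could attract these negative particles, and exposed alkyl chains could take up lipid, but continuous BSA should cover much of both. To mislead us, chip binding would have to rival the cell signal and go unnoticed, yet our neighbouring regions measure it directly. Matched size and charge also make a large background difference between formulations less likely.

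We should also remember that the field reaches only roughly 100 to 200 nm above the gold. We mainly see binding at the cells' lower edges, which limits absolute counts but affects both formulations alike.

So we can run the series as planned. We establish a stable baseline, inject the blank and calibration solutions, then go from 1:1000 to 1:200 to 1:40 with equal washes, using one formulation per chip. We subtract the blank and scaled local reference, then compare responses at the end of each injection and at a fixed wash time, treating retained signal as cumulative. A dose-dependent excess over cells that survives washing indicates retained binding, while one that decays gradually suggests reversible binding. A consistent difference between formulations across chips means that cholesteryl linoleate changes binding.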